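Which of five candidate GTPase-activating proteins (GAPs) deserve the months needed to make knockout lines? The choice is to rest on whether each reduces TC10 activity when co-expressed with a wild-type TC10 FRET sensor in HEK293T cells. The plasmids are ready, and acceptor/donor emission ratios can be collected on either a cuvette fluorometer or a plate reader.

The ratio reflects how much sensor is active. A GAP reduces that fraction, so:

Largest possible decrease = sensor-alone ratio − fully inactive ratio.

In starved, trypsinized, chilled HEK293T suspensions, TC10 already reads at baseline. That difference is therefore roughly zero, and you would discard real GAPs. In fixed, attached monolayers it reads nearly fully active, leaving almost the whole range available.

Accordingly, fix unstarved cells on poly-L-lysine-coated plates 48 hours after transfection (1.0% formaldehyde in PBS, 15 minutes), wash twice with PBS and read immediately. Choose knockout targets among candidates that lower this ratio.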